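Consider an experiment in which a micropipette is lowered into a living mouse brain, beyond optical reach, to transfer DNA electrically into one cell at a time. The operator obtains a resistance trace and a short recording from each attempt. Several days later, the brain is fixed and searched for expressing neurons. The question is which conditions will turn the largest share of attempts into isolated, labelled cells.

Write the yield as a product:

Yield = P(contact) × P(neuron, given contact) × P(expression, given a neuron).

The first factor depends on approach. Nearby membrane impedes current, so advance in small steps until resistance stands 8–10% above its starting value.

The second depends on selection. Spikes identify neurons, but many neurons are quiet. Test silent contacts with 10–200 nA pulses lasting 2–5 ms, and electroporate only those that fire.

The third is invisible during surgery and depends heavily on the liquid that reaches the permeabilised cell. With saline or artificial cerebrospinal fluid, the obvious choices for a tip outside the cell, it can be near zero. Improving the other factors cannot then rescue the product.

Hence the decisive step is to use an intracellular-type solution: 125 mM potassium gluconate with 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm, carrying 50–300 ng/µl plasmid.

This default has limited support, from anaesthetised mouse cortex. Check it in two or three brains, and keep any saline protocol already validated in your preparation.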